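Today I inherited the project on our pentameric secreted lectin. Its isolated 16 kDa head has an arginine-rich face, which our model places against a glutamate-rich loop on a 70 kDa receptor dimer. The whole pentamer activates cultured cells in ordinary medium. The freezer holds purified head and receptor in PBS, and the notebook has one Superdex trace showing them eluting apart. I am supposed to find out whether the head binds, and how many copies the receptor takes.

The cell activity tempts me to assume salt tolerance, but five heads together could hide a very weak individual contact. My single head has to hang on while salt screens its charges and the column dilutes it. I would normally try 50 mM NaCl to keep it off the resin, yet a contact like this may need 5 mM and be mostly gone by 10 mM. I will start at the bottom.

First I will dialyze both stocks into 20 mM HEPES, 5 mM NaCl, pH 7.2, which will also be my incubation and column buffer. Diluting from PBS will not do, since just 3% by volume nearly doubles the salt. Buffer ions count as well. Using I = ½Σcz², summing each concentration times its squared charge, I get about 7 mM from HEPES and over 40 mM from equally concentrated phosphate.

Next I will mix about two heads per receptor subunit, wait five minutes on ice and inspect for precipitation. Aggregation would rule this route out.

I need three injections, covering the head, the receptor and the mixture, with SDS-PAGE across the fractions. The free head may never come off, and I can live with that. Only its appearance alongside the receptor will count. Between runs I will strip it with high salt and re-equilibrate completely.

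Then I will climb through 10, 20, 50 and 150 mM NaCl, since there is too little precedent to predict my pair's limit.

So little salt could also create an accidental complex, so I want evidence without a column. I will request native mass spectrometry near 5 mM ammonium acetate, as 20 mM might leave little bound. The masses will tell me whether one or both subunits are occupied. I will also test a charge-neutralized loop by thermophoresis in running buffer with 0.05% Tween 20. Even if everything agrees, avidity on cells remains my hypothesis.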